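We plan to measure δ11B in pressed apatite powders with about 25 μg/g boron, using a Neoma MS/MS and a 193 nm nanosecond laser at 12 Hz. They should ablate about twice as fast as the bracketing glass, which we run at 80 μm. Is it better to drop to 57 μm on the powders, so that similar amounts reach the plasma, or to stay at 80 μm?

Best answer: You can make sample and standard alike in one respect only by making them unlike in another. A calibration transfers when the two agree in whatever governs the bias, and agreement in anything else buys little. Which variable governs it has to be found by experiment.

On older instruments, balancing mass helped, and oversized sample beams lowered δ11B. With your setup, carbonates go up instead when their beam is wider than the glass's, and even a pellet ablating twice as fast does best at equal diameters. That argues against simple plasma loading. Narrower beams give no resolvable bias but poorer precision, so 57 μm would probably halve your signal for nothing.

I would stay at 80 μm, with fluence, repetition rate and mode matched too. Because I am extrapolating to a phosphate, check it first. Hold the glass at 80 μm and measure one homogeneous apatite pellet in triplicate at 57, 80 and 120 μm. If it behaves like carbonate, the first two should agree and the third read higher. Adopt 80 μm throughout once it reproduces a solution value for that powder within combined uncertainty.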